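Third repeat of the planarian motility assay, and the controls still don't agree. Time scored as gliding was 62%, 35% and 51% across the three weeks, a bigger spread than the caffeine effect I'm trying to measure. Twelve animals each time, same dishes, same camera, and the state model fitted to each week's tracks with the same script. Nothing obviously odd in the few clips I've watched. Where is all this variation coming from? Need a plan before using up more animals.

My best bet is the weekly refitting. Each fit learns its own definition of gliding, so identical behaviour can get different scores. You can test this without new animals: fit one model to all three weeks' controls and rescore everything with it. Also overlay the raw speed distributions, after checking frame rate and calibration. If they match and the percentages converge, freeze that model for all groups.

If the speeds really differ, plot each animal's score. With a standard deviation of 30 points, means of twelve have a standard error near 9, so sampling could explain much of your spread. Repeat with the first five minutes excluded, in case settling time varied.

If whole weeks are shifted, suspect time since feeding, water temperature, lighting or animal size. Use size-matched worms starved for seven days, keep the water within 1 °C, and fix the light level, time of day and settling period. Wipe dishes between animals to remove mucus.

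Hold off on another run until you've done this. Then test caffeine and controls together in randomised order, analyse with week as a block, and set group size from the within-week variation. Controls needn't agree across weeks for that comparison to work. If individuals vary widely, record each worm before and after treatment, with a sham transfer for controls.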